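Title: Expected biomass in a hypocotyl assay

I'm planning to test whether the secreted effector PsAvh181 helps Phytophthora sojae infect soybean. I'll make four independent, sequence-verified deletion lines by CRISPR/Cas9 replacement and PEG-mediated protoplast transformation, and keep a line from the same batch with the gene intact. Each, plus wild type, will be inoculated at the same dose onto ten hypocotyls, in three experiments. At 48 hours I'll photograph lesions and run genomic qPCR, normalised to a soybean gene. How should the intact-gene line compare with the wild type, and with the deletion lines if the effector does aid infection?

Your deletion lines will differ from wild type in more than the gene, because they will also have been through protoplasting, regeneration and selection. That can leave an individual P. sojae line slow-growing, which could pass for a specific infection defect. Your intact-gene line shares that history, though, so a general cost of the procedure should appear in it too. Damage peculiar to one clone wouldn't cancel, but to mislead you it would have to affect four independent deletion lines similarly while sparing the control. That is unlikely, and an odd clone would more probably stand out from the other three. Measuring colony growth on the plates you use to prepare inoculum would also show whether the deletion itself slows growth.

The soybean reference may not cancel perfectly either, since heavily rotted tissue can lose host DNA and raise the pathogen-to-host ratio. At 48 hours this could stretch the fold difference somewhat, but it would follow a real difference in disease and would not create or reverse one. With the same length of hypocotyl sampled around each inoculation site, and the photographs as a separate readout, it shouldn't alter your conclusion.

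I'd expect the intact-gene line to look much like wild type, with similar lesions and a relative biomass near 1 when wild type is set to 1. If PsAvh181 makes an appreciable contribution to infection, all four deletion lines should give smaller lesions and less P. sojae DNA per unit of soybean DNA than either control. The reduction will probably be partial, since the organism has many other effectors, and its size can't be predicted from the design. That pattern would support a role for PsAvh181 in infection, and your plan is suitable for detecting it.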